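When modeling chronic thromboembolic pulmonary hypertension in pigs, one might expect severe disease to require clot, microspheres, drugs or ligation, often in combination. Instead, long silk suture alone produces it. Strands of 15 cm form silk and fibrin plugs in large pulmonary arteries, which remain obstructed four weeks after the last of three weekly sessions. Mean pulmonary artery pressure (mPAP) reaches roughly 50 mmHg, cardiac output and right ventricular ejection fraction are reduced, and arterioles thicken in the spared lobe.

The silk itself causes the hypertension. Length may be decisive, with long strands lodging in arteries that short pieces pass through, but this isn't established, and total silk load could explain the severity instead. Microspheres plus 1.5 cm silk appear to leave large arteries open and raise pressure only mildly, though that evidence is less certain.

This protocol works in young, uncastrated male Landrace × Large White pigs of 25–30 kg:

1. Cut size 0 silk into 15 cm strands, expecting to use 15–30 per session.
2. Ventilate with room air at normocapnia. Flush strands singly through a pulmonary artery sheath with saline from a 10 mL syringe.
3. Treat one side weekly for three weeks: left, right, then left. Spare the right cranial lobe artery.
4. Stop when mPAP exceeds 40, 45 or 50 mmHg in the first, second or third session, respectively. Stop sooner if cardiac output falls, mean systemic pressure drops below 60 mmHg, or angiography shows complete occlusion.

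Pigs can die during induction despite these stopping rules, so allow for losing roughly a quarter.

At four weeks, the model lacks the right ventricular fibrosis and raised plasma NT-proBNP of longstanding human disease, and ventricular-arterial coupling is preserved. Some plugs develop recanalized fibrin and collagen casts, but don't count on organized thrombi. Work that depends on organized clot or overt right heart failure still calls for another model. Silk provokes a foreign-body reaction, and even the spared lobe is inflamed, so don't assume that redirected flow alone explains its remodeling. Don't assume the same efficacy or safety in females, other breeds, or older or larger pigs, or beyond four weeks.

In your first two or three pigs, record strand counts, and obtain angiograms and mPAP before and after each session and four weeks after the last. Confirm that proximal occlusion persists and resting mPAP climbs toward 50 mmHg.

When you need severe pulmonary hypertension with proximal obstruction in these pigs, use long silk on its own, without building in a second insult.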